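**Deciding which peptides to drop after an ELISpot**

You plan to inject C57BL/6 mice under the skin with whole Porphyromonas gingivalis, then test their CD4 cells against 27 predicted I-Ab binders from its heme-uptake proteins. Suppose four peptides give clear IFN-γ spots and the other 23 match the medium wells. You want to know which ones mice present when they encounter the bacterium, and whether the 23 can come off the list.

Reporting those 23 as "not presented" could throw away a real epitope. Subcutaneous priming with P. gingivalis can leave peptide recall negative for an epitope whose tetramer finds T cells in orally colonized mice. The evidence is one observation on a gingipain epitope, with no priming control. The response may be divided among too many epitopes, or the injection may simply prime poorly.

**Check the priming.** Include killed-bacteria wells for injected and sham mice. If the groups do not differ, the priming needs improvement. Even a strong difference does not justify dropping the blank peptides.

**Retest by priming with the peptides.** This is the essential change, because it expands rare specific cells under either explanation.

1. Inject fresh mice subcutaneously with pools of up to nine peptides, 100 µg each, with 25 µg LPS in incomplete Freund's adjuvant. Give controls adjuvant alone.
2. On day 12, purify CD4 cells from draining nodes and spleen. Plate 5 × 10^5 with 3 × 10^5 irradiated (2000 rads) naive splenocytes in 200 µl.
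3. Stimulate separate wells with three-peptide subpools (25 µg/ml per peptide), killed bacteria (1 × 10^8 CFU equivalents), no antigen, or ConA (2.5 µg/ml).
4. Develop IFN-γ and IL-17A ELISpots at 46 hours.
5. Where both peptide and bacteria recall, immunize new mice with the positive subpool and test its single peptides alongside bacteria.
6. Confirm by tetramer enrichment at 25 nM in colonized and sham mice, since two positive recalls do not guarantee a working tetramer.

Keep the bacterial wells in both rounds. Synthetic peptide can load straight onto MHC class II, so it is the bacterial response that shows natural processing.

Leave the 23 on the list, put all 27 into three priming pools, and advance those that pass both recalls.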